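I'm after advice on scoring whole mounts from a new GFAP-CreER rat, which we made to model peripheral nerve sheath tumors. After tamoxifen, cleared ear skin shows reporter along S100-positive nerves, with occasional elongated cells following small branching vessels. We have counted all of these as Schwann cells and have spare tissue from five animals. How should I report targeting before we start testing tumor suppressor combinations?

The elongated cells following vessels could be endothelial. In one mouse GFAP-CreER line, rare skin endothelial recombination causes no vascular lesions with Pten/Trp53 deletion, but almost always yields angiosarcoma when Ptpn12 is also removed. Whether your rat has such labeling needs checking, and S100 cannot tell you.

Stain the spare skin for CD31 and ERG. Select vessels without viewing the reporter, then check confocal stacks for labeled cells with ERG-positive nuclei. Report their share of all endothelial cells separately from Schwann cell targeting, scoring about 3,000 across your rats before calling it negative.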